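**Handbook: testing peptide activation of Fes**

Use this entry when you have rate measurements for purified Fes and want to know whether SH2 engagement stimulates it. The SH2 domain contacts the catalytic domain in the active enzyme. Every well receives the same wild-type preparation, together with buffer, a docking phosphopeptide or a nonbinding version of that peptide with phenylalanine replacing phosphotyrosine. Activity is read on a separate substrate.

1. Identify which component carries the substitution. Replacing the SH2 pocket arginine can disturb the activating surface despite normal folding, which warrants comparing ligand-free NMR spectra. Here only the peptide changes, so that comparison is unnecessary.
2. Subtract blanks and fit the early, linear part of each trace, because substrate depletion distorts later readings.
3. Compare replicate rates at equal peptide concentrations to allow for nonspecific effects.
4. Read stimulation specific to the docking peptide as evidence that binding promotes activity, since all wells began with identical enzyme.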